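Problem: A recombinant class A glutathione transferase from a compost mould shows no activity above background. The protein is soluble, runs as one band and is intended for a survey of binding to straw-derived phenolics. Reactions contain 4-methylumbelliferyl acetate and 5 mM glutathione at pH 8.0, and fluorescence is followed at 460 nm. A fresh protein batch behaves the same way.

Repeat the assay with glutathione left out. Fungal class A enzymes can turn over this ester without it, and its addition can either stimulate or suppress them. Turnover is slow, so follow 2 µM protein with 200 µM ester for an hour. Judge the two conditions separately against matching protein-free blanks, because glutathione itself releases fluorophore. Activity in either counts. If the glutathione-free reaction works, use its inhibition to detect phenolic binding. Few fungi have been examined, so confirm that product exceeds the protein concentration and that a mock purification is inactive.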